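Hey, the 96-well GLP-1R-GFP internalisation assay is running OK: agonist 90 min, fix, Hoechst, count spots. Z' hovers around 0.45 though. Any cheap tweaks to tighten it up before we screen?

A Z' of 0.45 is close, and small handling changes should get you past 0.5. See which control has the larger SD, then try these in order:

1. Reanalyse existing images. Exclude dead, dim and very bright cells, and compare spots per cell with the fraction of GFP in spots, since counts plateau as endosomes cluster.
2. Image more fields, aiming for at least 500 cells per well.
3. Even out seeding. Mix the suspension often and rest plates at room temperature for 30 minutes before incubating.
4. Compare 20, 30, 45, 60 and 90 minutes. GLP-1R internalises quickly, so an earlier point may be as strong with less variation from recycling and degradation.
5. Dilute peptide agonist freshly in 0.1% BSA using low-binding plastic, with a saturating dose as your positive control.
6. Add warm agonist and fixative in the same order and at the same pace. Adding concentrated PFA straight to the medium, to 4% for 15 minutes, reduces cell loss.

If vehicle wells are spotty, try an hour in serum-free medium first. If expression is patchy, thaw an earlier passage or sort for moderate GFP.

Confirm with interleaved high and low controls on three days at your screening DMSO concentration. Should it stay at 0.45, screening in duplicate is perfectly workable.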